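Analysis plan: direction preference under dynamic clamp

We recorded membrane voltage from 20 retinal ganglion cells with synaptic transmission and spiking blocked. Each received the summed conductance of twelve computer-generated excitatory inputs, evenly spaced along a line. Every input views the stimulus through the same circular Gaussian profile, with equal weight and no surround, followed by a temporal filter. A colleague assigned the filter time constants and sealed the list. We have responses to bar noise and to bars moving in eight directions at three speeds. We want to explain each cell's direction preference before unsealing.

All twelve inputs share one spatial profile by construction, leaving their time courses as the only property that can vary along the line. A postsynaptic map can mislead when overlapping inputs differ in width, orientation or surround, because summation hides those differences even when they generate selectivity. Here they cannot occur, and synaptic inhibition is blocked. We will therefore use the ordinary postsynaptic space-time map.

1. We will exclude recordings with unstable baseline voltage or access resistance before inspecting their tuning.

2. We will measure peak depolarization, R, for each motion direction and take the angle of the vector sum as the preferred direction. At each speed, selectivity will be ΣR(θ)cos(θ)/ΣR(θ), with θ measured from that direction.

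3. We will average voltage following bar onset at each position in 20 ms bins, subtracting the dark-bar average from the bright-bar average. Maps from the two halves of each recording must agree before we interpret them.

4. At every responsive position, we will measure time to peak and response duration. Their slopes against position will quantify the kinetic gradient, with confidence intervals obtained by resampling stimulus blocks.

5. We will compare the tilt with the motion preference. Slow responses should lie where preferred motion enters and fast responses where it exits, allowing their peaks to coincide.

6. We will use each map to predict the moving-bar responses, which played no part in estimating it, and compare predicted with observed selectivity at all three speeds. Summaries will account for cells from the same animal.

7. We will fix our conclusions, unseal the list and compare the inferred gradients with the assigned ones.

A reliable upright map will be reported as showing no kinetic gradient within our resolution. If that cell is nevertheless clearly selective, we will check the recording and conductance delivery.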